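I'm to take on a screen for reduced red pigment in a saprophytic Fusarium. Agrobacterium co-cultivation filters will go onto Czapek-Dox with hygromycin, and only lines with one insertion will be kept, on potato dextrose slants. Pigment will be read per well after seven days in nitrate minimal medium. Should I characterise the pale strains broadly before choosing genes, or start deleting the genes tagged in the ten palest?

The usual worry would be multiple insertions confusing the gene assignments, but only single-insertion lines will be kept. What bothers me more is that I'd be treating behaviour seen in a mixture as a property of one member. Things acquired from the surroundings easily pass as intrinsic. Human UDP-glucose dehydrogenase made in bacteria seems naturally slow to start, when it actually carries an inhibitor from its host.

My transformants' apparent self-sufficiency could be borrowed too, possibly from bacteria and untransformed hyphae on the filter. Left alone in a well, a dependent strain would make almost no mycelium or colour, so choosing the palest could steer me toward nutritional genes.

I'll characterise first, since Czapek-Dox selection can pass mutants that barely grow on it alone, and this screen will enrich them. Each hit gets single-spore purification on rich agar and a check for bacteria. Equal numbers of washed spores then go, spaced apart and with the parent, onto rich, antibiotic-free Czapek-Dox and screening media for a week. For those needing rich medium, I'll try ammonium and nutrient pools, then single nutrients. Any strain that regains both biomass and colour comes off my deletion list.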